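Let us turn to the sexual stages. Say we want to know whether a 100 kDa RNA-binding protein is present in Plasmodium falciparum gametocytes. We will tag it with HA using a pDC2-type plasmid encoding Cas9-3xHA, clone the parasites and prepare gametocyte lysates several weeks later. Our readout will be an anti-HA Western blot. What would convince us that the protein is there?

Most of you will say a band near 100 kDa that the parent lacks. But count the HA-tagged proteins we have introduced. There are two, and the parent has neither. In schizonts, we know that this Cas9 can remain expressed after selection and that it gives one band at about 168 kDa and another at about 95. That second band could easily pass for ours.

You might hope that cloning and weeks of culture would get rid of it. Whether they do has not been established, and neither has the smaller band's size in gametocytes. So we prepare gametocytes from a third line, one with the same Cas9 and nothing else bearing HA, and run them next to the parent and our clone. We image the membrane from top to bottom and confirm that the third line shows the 168 kDa band.

Now read across the lanes. If our candidate has a counterpart in either control, we leave it unassigned. If both controls lack it, we conclude that gametocytes make our protein.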